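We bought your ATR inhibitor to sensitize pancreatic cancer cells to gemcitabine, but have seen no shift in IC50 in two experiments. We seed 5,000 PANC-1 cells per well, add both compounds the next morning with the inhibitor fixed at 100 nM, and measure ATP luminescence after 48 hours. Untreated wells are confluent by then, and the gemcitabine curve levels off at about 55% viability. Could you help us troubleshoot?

The likeliest problem is that the assay is too crowded and too short. Both drugs act on replicating cells, and PANC-1 divides slowly, so a 55% plateau at 48 hours can reflect arrested but living cells compared with controls that have run out of room.

1. Seed 1,000 to 2,000 cells per well, assuming 96-well plates, and treat for 96 to 120 hours. Choose a density that keeps controls below about 80% confluence.

2. Titrate the inhibitor, since 100 nM is enough for some ATR inhibitors but too low for others. Cross 0, 30, 100, 300 and 1,000 nM with gemcitabine from 1 nM to 10 µM, including inhibitor-only wells and matched DMSO.

3. Count nuclei in a parallel plate, because enlarged, arrested cells contain more ATP. Compare the plateau and area under the curve too, as a curve that stops at 55% has no absolute IC50.

The quickest check on the inhibitor is a phospho-CHK1 Ser345 blot. Pretreat for an hour, then add 1 µM gemcitabine for four hours. Suppression at 100 nM points to assay design, while suppression only at higher concentrations means underdosing. If induction is unaffected throughout with fresh stock, send us the lot number and blot.

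If ATR is inhibited but viability still doesn't shift, treat for 24 hours, wash out and count colonies after 10 to 14 days, which better captures delayed killing.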